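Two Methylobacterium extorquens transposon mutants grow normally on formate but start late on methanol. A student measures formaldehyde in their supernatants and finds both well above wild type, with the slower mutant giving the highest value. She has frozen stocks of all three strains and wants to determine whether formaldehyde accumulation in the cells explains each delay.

The usual approach treats supernatant as a stand-in for cell contents, but overflow and excessive leakage both raise it.

Question 1. Why does the agreement with lag fail to settle the matter?

Losing carbon may also delay growth. A late-starting mutant can release several times the wild-type amount with normal internal formaldehyde and undiminished viability.

Question 2. What should she measure?

She should inoculate all three strains near OD600 0.2, collecting colony counts and thoroughly drained 5 mL pellets every two to three hours. After bead-beating and clarification, she incubates 50 µL lysate with 50 µL of 34 mM alkaline Purpald for 20 minutes, adds 33 mM periodate uniformly, and reads against standards at 550 nm. The internal concentration is lysate concentration × resuspension volume ÷ (cell number × mean cell volume).

Question 3. How should she interpret each mutant?

A pool above wild type's own transient spike, accompanied by cell death, supports toxicity. An ordinary pool with stable counts and high external formaldehyde and formate suggests carbon loss. Neither pattern proves causation, and both rest on few mutants.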